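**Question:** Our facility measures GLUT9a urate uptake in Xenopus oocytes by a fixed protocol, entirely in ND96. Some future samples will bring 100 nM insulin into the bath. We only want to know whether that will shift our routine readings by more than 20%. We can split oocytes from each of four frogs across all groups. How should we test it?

**Best answer:** Variation between frogs is the obvious concern, but splitting every batch lets you make paired comparisons.

You are testing a hormone through the host's own receptor, where the medium can govern how much response appears. Indeed, ND96's 2 mM K⁺ can mask a severalfold insulin effect, probably by weakening signalling. That misleads anyone who takes a flat result to mean that the transporter cannot be regulated.

Your question, however, concerns only readings made in ND96. Any masking in the test will also operate in your routine runs, so it belongs in the answer.

Use your protocol unchanged. Compare 100 nM insulin with vehicle at the usual exposure time, subtract water-injected backgrounds, and see whether the confidence interval for the paired change lies within your 20% limits.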